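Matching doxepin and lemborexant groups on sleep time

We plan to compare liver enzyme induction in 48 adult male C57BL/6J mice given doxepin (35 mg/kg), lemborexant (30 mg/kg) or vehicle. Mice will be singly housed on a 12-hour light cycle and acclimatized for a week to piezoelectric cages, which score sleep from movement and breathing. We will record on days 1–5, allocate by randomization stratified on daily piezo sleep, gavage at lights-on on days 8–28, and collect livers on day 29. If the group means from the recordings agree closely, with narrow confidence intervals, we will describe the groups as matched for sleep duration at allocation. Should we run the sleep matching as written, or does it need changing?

We have 16 mice per group and five days of recording per mouse. If daily sleep differs between animals with a standard deviation of roughly 45 minutes, each group mean has a standard error near 11 minutes, and stratifying should bring the means closer than simple randomization would. Averaging five days also cuts independent day-to-day noise by more than half, and the preceding week should absorb most of the response to new cages.

Our main question is whether the piezo score means what we need it to mean. It infers sleep from movement and breathing, so it can mistake quiet wakefulness for sleep, and sedatives with different mechanisms could distort it differently. That would matter if we were claiming equal sleep under treatment. But our recordings end on day 5 and dosing starts on day 8, so neither drug can affect them. We are measuring untreated mice of one strain and sex, which suits the method well.

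Some scoring error will remain, including differences between cage sensors. Because we randomize afterwards, it has no systematic route into one group, and a shared overestimate cancels from the comparison. EEG would add sleep stages, which we are not claiming to match, at the cost of surgery and medication before a liver study.

The drugs may well produce different amounts of sleep over the three weeks of dosing, and that could contribute to the liver results. It would be a consequence of treatment, however, and would leave our statement about baseline intact. Our wording already confines the claim to duration at allocation.

We should run the sleep matching as written. If the group means agree closely with narrow intervals, we can confidently describe the groups as matched for sleep duration at allocation.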